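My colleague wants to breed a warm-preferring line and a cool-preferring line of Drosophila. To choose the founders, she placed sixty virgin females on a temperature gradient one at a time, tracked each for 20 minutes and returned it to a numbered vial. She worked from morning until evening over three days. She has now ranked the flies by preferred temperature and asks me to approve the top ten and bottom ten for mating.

I would measure them again before setting up crosses. Flies prefer warmer temperatures later in their light period, so this ranking partly reflects appointment time. Her warm founders may simply be the evening flies.

The long days came from a trial length suited to groups. An isolated fly settles in around three minutes, and one reading at that point agrees closely with a much longer wait. She can therefore rank the flies within a narrow slice of the day, without tracking.

She should use the same two mid-afternoon hours for every session and randomize the order. Each female gets three undisturbed minutes on a stable 18–30°C gradient, followed by one temperature reading where she sits. The gradient is rechecked after each retrieval. At four to five minutes per fly including handling, sixty take two or three sessions. A second round would show which extremes are repeatable.

Support for the short timing is still slim, so she should first compare spare flies at 3, 10 and 20 minutes. She should also watch for sluggish flies trapped at the cold end, which could be mistaken for cool-preferring founders.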